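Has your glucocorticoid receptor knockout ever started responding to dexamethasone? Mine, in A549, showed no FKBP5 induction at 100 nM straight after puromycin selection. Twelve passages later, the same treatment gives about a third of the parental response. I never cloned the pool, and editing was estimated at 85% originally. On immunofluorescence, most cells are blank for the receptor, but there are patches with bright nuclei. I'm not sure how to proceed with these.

Your pool has most likely been partly overtaken by cells that kept a functional receptor. At 85% editing, some were unedited or carried in-frame changes, and the bright patches fit their expansion. More puromycin won't help, since they already survived it.

I'd clone from the earliest frozen pool, sorting single cells or diluting to 0.5 cells per well across two or three plates. Screen by immunofluorescence, then confirm frameshifts in all alleles, loss of protein by blot, and no FKBP5 induction with 100 nM dexamethasone. Keep two or three independent clones and freeze them early.

If you need cells sooner, use an early vial for just a few passages, or re-edit with Cas9 protein and a second guide. Stain alongside each experiment, and treat recent data as coming from a mixed population.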